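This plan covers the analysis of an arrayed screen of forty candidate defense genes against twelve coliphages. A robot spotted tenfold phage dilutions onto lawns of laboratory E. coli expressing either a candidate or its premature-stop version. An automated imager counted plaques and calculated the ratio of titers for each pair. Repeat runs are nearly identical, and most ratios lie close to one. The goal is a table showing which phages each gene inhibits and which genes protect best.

An imager counts a plaque once, however many phages it contains. A defense that cuts yield fivefold could leave the count unchanged, although that loss compounds to 125-fold over three cycles. Repeat runs share this bias, so we will measure replication in liquid for all 480 pairs before ranking or rejecting any gene.

1. We will grow candidates and controls to equal exponential-phase density with identical induction, confirming that expression does not slow growth.
2. Each culture will receive the same dose, initially 0.001 to 0.01 phage per cell. Cell-free medium will receive that dose to measure input.
3. Cultures will shake for about three hours. A pilot time course for each phage will set a dose and duration giving at least hundredfold control amplification before the plateau, after which inhibited phage can catch up.
4. We will remove cells and titer every sample on one permissive, defense-free strain, so that defense cannot act during counting.
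5. We will calculate R = final titer / input titer and log protection = log10(R of control / R of candidate), reporting the mean and uncertainty from at least three biological replicates.

With a well-amplified control, R near or below one means no net replication, and R above one but reproducibly below the control means partial defense. Runs whose controls barely amplify are uninformative. Rankings will be made within each phage, because cycle times differ and leftover input limits measurable protection.

The table will show both assays, with "no defense detected" reserved for pairs negative in both. Negatives awaiting liquid data will read "no reduction in plating efficiency." Large plating reductions will stand as protection. Evidence that liquid gives stronger, more reproducible effects is limited to one abortive-infection family, so we will check this in our paired data and assume no conversion factor. Any claim of abortive infection will require showing that cells given about five phages each still die while releasing few progeny.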